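Reporter assays are meant to sort working gene activators from broken ones. With the cancer protein EWS/FLI, however, a mutant can seem broken on an isolated DNA repeat and fully active when that repeat sits in its own promoter. Nearby factors possibly make up for its weakness. What I'd like you to notice is that a test site stripped of its setting can hide an ability, because you are about to choose a test site yourself.

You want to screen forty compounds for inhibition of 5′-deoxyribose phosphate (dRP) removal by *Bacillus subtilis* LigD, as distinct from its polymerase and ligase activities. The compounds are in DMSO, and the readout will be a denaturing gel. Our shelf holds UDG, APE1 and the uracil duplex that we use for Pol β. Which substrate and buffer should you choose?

Wanting one activity alone encourages you to remove everything else. Yet adjacent components often brace an interaction, and it weakens when they go. Our duplex, once cut, resembles the isolated repeat: the dRP is present, but the nucleotide next door is missing. Pol β tolerates this, while LigD needs the gap filled, probably so that the upstream end meets the downstream duplex. Omit metal and nucleotide because lyases need neither, and you will have no signal to inhibit.

Restoring the setting takes extra care in your case. Manganese with 10 µM templated nucleotide permits filling, but polymerase inhibitors would then pass for lyase inhibitors. Build a filled nick instead, covering every template base with two adjacent strands. The downstream strand should carry a 3′ label and one unpaired, 5′-phosphorylated deoxyuridine, which UDG alone converts to a dangling dRP. Confirm release without nucleotides, with and without 0.6 mM MnCl₂, then screen on that substrate against a DMSO control.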